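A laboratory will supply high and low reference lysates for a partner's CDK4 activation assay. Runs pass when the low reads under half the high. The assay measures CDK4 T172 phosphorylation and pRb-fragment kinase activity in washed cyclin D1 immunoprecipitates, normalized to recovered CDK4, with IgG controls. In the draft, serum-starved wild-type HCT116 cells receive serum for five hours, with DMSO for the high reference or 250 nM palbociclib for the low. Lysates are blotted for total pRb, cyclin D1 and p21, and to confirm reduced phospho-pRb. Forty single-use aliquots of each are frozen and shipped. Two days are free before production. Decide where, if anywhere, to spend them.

Your phospho-pRb blot reports what CDK4 and CDK6 were doing inside cells while palbociclib was present. Your partner measures something else: how much recovered CDK4 carries T172 phosphorylation, and how well the complex phosphorylates a substrate after washing. For the blot to certify a low reference, inhibition in the cell has to leave the enzyme less phosphorylated and still inactive on the beads.

Nothing in the draft establishes that. Palbociclib is a reversible, ATP-competitive inhibitor, whereas T172 is phosphorylated by a separate activating kinase. Serum can therefore go on driving assembly and activation while the drug blocks the output. Lysis and washing then dilute the drug, and the assay supplies fresh ATP. Some inhibitor might persist, or treatment might alter which complexes form, but neither can be counted on to halve the signal. You could have an excellent drop in phospho-pRb and a low reference that reads as high as the DMSO sample, or higher.

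The other controls would not warn you. Total pRb, cyclin D1 and p21 describe abundance, so they cannot establish activation. Unequal recovery and nonspecific binding are already handled by CDK4 normalization and IgG, and single-use aliquots remove repeated thawing as a concern.

The obvious alternative is to leave the cells starved, withholding the activating stimulus itself. That has a better chance of surviving the washes, although HCT116 cells carry mutant KRAS and may retain considerable activity without serum. Starvation could also lower cyclin D1 recovery without lowering activity per recovered CDK4, so I would not substitute it untested.

Spend the two days on one small pilot through the partner's actual immunoprecipitation assay, comparing serum plus DMSO, serum plus palbociclib, and continued starvation, all frozen once as the shipment will be. Produce whichever low falls comfortably under half the high on both readouts with measurable CDK4 recovery, preferring starvation if both qualify. If neither does, postpone production and develop a different low, because those forty aliquots would make correctly performed runs fail.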